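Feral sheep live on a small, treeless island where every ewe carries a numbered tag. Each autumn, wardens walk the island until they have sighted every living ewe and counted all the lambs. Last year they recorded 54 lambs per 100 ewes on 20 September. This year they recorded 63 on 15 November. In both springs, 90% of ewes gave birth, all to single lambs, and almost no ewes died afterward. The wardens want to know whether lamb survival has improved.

**Every ewe and lamb was found in both years. Why does that matter?**

It means that the counts cannot depend on which sheep were easiest to see. When observers find only part of a herd, the ratio of young to females can increase during autumn despite deaths, perhaps because mothers are slow to join conspicuous groups. Such surveys need an estimated date effect when their dates differ. A complete count leaves no hidden mothers to turn up later, so no such correction belongs here.

**How should the wardens calculate survival?**

They should divide autumn lambs per ewe by the proportion of ewes that gave birth, which works because ewe deaths were negligible. Last year's survival to 20 September was 0.54/0.90 = 60%. This year's survival to 15 November was 0.63/0.90 = 70%.

**Does the later count weaken the conclusion that survival improved?**

No, it does not. With everyone counted and no autumn births, extra weeks can only remove lambs. At least 70% were therefore alive on 20 September this year, making ten percentage points a minimum for the improvement to that date.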